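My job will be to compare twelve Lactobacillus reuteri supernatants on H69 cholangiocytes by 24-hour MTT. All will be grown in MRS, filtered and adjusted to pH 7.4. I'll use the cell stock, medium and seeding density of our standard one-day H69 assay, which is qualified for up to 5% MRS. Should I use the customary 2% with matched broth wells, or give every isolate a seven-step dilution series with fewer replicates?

Acidity is the obvious worry, but every sample will be neutralised.

I'm more interested in the inherited dose. If an exposure exceeds what the cells withstand, general damage gets recorded as the sample's activity. That would happen with bronchial BEAS-2B cells, whose signal can be halved by about 3% plain MRS in a day. There I'd have to go well below 1%, since matched wells can't repair a comparison dominated by broth.

For that to affect me, though, I would have to be outside established tolerance. H69 needs roughly ten times as much broth for the same loss, and 2% is inside our qualified range, with cells, medium, density and duration all unchanged. The broth wells should make a sound denominator. I'll replicate all twelve at 2% and divide each viability by the matched broth value.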